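A single band near 15 kDa can conceal a two-protein target. I have been reading about a miniature antibody that stains histones H2A and H2B together, probably after they reassociate on the blotting membrane, while each alone gives an empty lane. Isolating a part can evidently switch off its contribution.

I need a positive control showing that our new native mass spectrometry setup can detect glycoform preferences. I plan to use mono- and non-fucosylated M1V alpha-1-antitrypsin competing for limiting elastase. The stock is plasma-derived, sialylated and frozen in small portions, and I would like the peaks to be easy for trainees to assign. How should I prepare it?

Making peaks easy usually means removing parts, and an effect that takes two parts disappears when either goes. My pair is fucose and sialic acid. After neuraminidase, the control would be my empty lane, and I would blame a perfectly good instrument.

The fucose would still show in the mass, but desialylated M1V gains nothing from it, probably because its role is to orient the sialylated arms. Mixing cannot restore those, so untreated protein must be my positive control, with a fully digested aliquot as the negative. I will dose both equally with substoichiometric elastase in three independent experiments. Dividing the monofucosylated complex-to-free ratio by the non-fucosylated one should give more than one untreated and about one digested. If I ever substitute another variant or inhibitor, I will establish both values again first.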